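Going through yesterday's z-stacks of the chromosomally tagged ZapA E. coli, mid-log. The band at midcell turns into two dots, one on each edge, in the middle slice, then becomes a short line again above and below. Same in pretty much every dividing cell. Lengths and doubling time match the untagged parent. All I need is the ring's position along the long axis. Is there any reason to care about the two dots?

No, the two dots are just what a normal ring looks like in optical section. The cell lies on its side, so the ring stands perpendicular to the coverslip. The middle slice cuts through it at the two edges, giving two dots, while the slices above and below catch its top and bottom arcs as short lines. With lengths and doubling time matching the parent, nothing here suggests a problem with the tag.

Both dots sit at the same position along the long axis, so yesterday's stacks already contain what you need:

1. Make a sum projection of the slices covering the cell, which combines the dots and arcs into one band.
2. Get the outline and long axis, from phase contrast if you have it. MicrobeJ or Oufti will do this in batches.
3. Take an intensity profile along that axis, summing across the full cell width. A thin central line could pass between the dots and miss much of the signal.
4. Subtract background and fit a Gaussian to the peak, taking its center as the ring position.
5. Divide the distance from one pole by cell length. Unless you know which pole is older, report the absolute offset from 0.5.

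Avoid running a spot detector on the middle slice, since it may count one ring twice. In deeply constricted cells the dots will merge into one as the ring shrinks below the resolution limit, and the same profile method still works.

For future sessions, a single midplane image is enough for position, and will save time and bleaching.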